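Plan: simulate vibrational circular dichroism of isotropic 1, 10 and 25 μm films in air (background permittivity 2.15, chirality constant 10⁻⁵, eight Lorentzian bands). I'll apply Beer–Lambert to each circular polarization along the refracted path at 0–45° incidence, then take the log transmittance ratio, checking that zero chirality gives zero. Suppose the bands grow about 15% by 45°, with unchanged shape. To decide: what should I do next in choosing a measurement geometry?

A permittivity of 2.15 gives a refractive index of about 1.47. Incidence at 45° therefore refracts to about 29°, lengthening the path by 14%. That accounts for the growth. Unchanged shape is built into Beer–Lambert scaling, and the zero-chirality check passes automatically, so the omitted physics needs a separate estimate.

The surfaces transmit s and p light unequally, converting some of one circular polarization into the other. At 45°, the reflectances are about 8.4% and 0.7% per surface. Across both surfaces, this converts roughly 0.2% of the intensity, rising to about 1% at 60°. Although that exceeds the dichroism itself, conversion in an isotropic film is symmetric between the two hands. It slightly rescales the signal without creating an offset, and is far too small to cancel a 14% gain.

Interference is also omitted, and these thicknesses are comparable to infrared wavelengths. However, fringes are common to both hands at normal incidence and cancel in the ratio. At moderate tilt, the weak reflections should leave corrections of roughly a few percent, perhaps more around strong bands in the thinnest film.

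The same s–p imbalance matters more in a real instrument. At 45° the film is a partial polarizer of about 8%, which can couple with residual birefringence in the optics to produce baselines comparable to the signal. Reflection losses also slightly reduce throughput.

The simulated trend is therefore a sound approximation, but it shows only a modest path-length gain. The next step is to choose normal or near-normal incidence and set the signal through thickness, aiming for an absorbance of roughly 0.3–0.8 in the bands of interest. Then check the baseline with a racemic or achiral film. Tilting towards 45° is reasonable if thickness is limited and that baseline stays clean. A full chiral transfer-matrix calculation becomes worthwhile for steeper angles or percent-level line shapes.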